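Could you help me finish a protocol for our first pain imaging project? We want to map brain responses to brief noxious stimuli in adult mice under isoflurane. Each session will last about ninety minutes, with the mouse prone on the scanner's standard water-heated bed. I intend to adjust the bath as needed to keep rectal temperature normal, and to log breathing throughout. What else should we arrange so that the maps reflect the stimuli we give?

Arrange the warming first. On a bed like yours, normal rectal temperature can coexist with belly–floor contact of about 45 °C or more over the pipes, while the back stays near 35 °C. Heat nociceptors in hairless paw skin start firing around 40–42 °C, so you could be adding a continuous stimulus, although an effect on pain responses has not been established.

For a new pain project, I would use a warm chamber:

1. Suspend the mouse on a grid, clear of the floor.
2. Heat the chamber's floor and shell separately, using two water baths, to give air at 36.0 °C.
3. Calibrate thin fiber-optic probes inside the magnet, where they can read several degrees low.
4. Hold rectal, back and belly readings at 36.3 ± 0.5 °C.

This eliminates the hot spot and keeps trunk skin near awake temperatures. It takes a custom build, and the scalp stays slightly cool even with a heated head coil.

If you hope to keep the standard bed, look at its water temperature. Water at or below about 38 °C that maintains rectal temperature is fine. For anything hotter, test the bed:

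1. Use the same probes, calibrated in the magnet, and wait for rectal temperature to stabilize.
2. In a few mice, measure several sites between belly and floor, directly over the pipes. Placement matters because a probe between pipes can miss the peak.
3. If any site reaches about 40 °C, change to the chamber.
4. If every site is within 2 °C of rectal temperature, keep the bed.
5. For results in between, warm the surroundings, cool the water and measure again.

These readings reveal hot contact, without telling you its cause or the temperature inside the skin. Start the project in the chamber unless your bed qualifies by one of those two routes.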